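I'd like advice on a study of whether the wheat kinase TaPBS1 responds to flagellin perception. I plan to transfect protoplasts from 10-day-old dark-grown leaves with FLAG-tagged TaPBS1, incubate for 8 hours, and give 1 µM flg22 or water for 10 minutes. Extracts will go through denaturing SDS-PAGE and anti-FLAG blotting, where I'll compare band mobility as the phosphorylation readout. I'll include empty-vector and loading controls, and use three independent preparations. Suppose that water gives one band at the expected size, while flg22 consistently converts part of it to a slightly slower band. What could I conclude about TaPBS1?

A slower band on a denaturing gel usually reflects a covalent change, since ordinary binding partners and folding differences do not survive SDS. Its appearance with flg22 but not water ties that change to the peptide treatment, and the empty vector establishes that the signal comes from tagged TaPBS1.

The main question is whether another modification could produce the shift. A single ubiquitin adds about 8.5 kDa and SUMO adds more, so either should give a distinct step or ladder rather than a slight retardation. Proteolytic cleavage, which PBS1 proteins can undergo, would give faster fragments. Altered lipidation could change mobility slightly, but there is little reason to expect it to convert a visible fraction within ten minutes. Phosphorylation fits both the size and the timing, and related receptor-like cytoplasmic kinases characteristically show such shifts after flagellin perception. The alternatives are therefore much less likely.

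The reasonable conclusion is that TaPBS1 responds to flg22 in wheat protoplasts, with part of the pool rapidly modified, very probably by phosphorylation. This places it downstream of flagellin perception under these expression conditions. Collapse of the upper band with lambda phosphatase, prevented by phosphatase inhibitors, would confirm the chemistry. The shift alone does not identify the responsible kinase or show that TaPBS1 is activated or required for immunity.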